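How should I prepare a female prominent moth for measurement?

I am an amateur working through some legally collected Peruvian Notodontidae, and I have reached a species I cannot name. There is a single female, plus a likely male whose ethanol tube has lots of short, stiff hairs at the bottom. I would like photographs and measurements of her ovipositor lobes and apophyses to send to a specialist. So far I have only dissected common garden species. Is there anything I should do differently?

A finished genitalia photograph comes at the end of soaking, brushing and stretching, so it shows only what stayed put. In another family, Mimallonidae, females may carry loose setae, seemingly left by males, in pouches beside the ovipositor lobes (papillae anales). Simply stretching the tip can dump most of them. Support for this is sparse, and I cannot say that it happens in your moth, but those shed hairs are a reason to look. **Get good pictures while her tip is still tucked in.**

1. Keep the male's ethanol. Photograph the hairs in it, and any at his valve bases or in membranous pockets, disturbing him as little as you can.
2. Macerate her abdomen and lower it into clean water. Give her a dish and tools of her own to rule out stray hairs.
3. Before any scrubbing, pressing or squirting, take sharp, stacked pictures of the upper and lower surfaces under liquid. Pick off only scales that hide the tip.
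4. Sketch any pouches, marking their fullness and her left and right.
5. Under the microscope, brush the soft segments slowly outward. Whatever falls out, however much it resembles rubbish, goes into a labeled tube for that side.
6. Take matching pictures and compare them with the first set to see whether anything went missing. With no pouches or trapped material, just carry on normally.
7. Clean without tearing any sacs off the apophyses, stain faintly, and then take your final pictures and measurements. Keep her in glycerol alongside the tubes.
8. Compare rescued hairs with his and hers for length, width and shape. Sockets inside a pouch would suggest that she grew them herself.

Send the specialist both sets, with separate notes on structure and contents, and examine both pouch walls before reporting unequal sides. Matching hairs would hint at transfer during mating, but would not confirm that your two moths are one species. Finding none would not mean that she never mated.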